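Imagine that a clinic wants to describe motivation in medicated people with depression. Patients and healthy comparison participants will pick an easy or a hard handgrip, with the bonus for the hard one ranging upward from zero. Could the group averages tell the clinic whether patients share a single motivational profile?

Someone who invariably picks hard scores 1 at every bonus. If a fraction f does so and the rest average r, the group averages r + f(1 − r). Raising f therefore mimics general eagerness, particularly at zero bonus, where r is low.

Some grip samples have roughly triple the f in depression, though laboratories disagree. Measure f in both your groups, then compare them with and without those people. Removal lowers averages arithmetically, so hold any newly appearing high-bonus deficit as unconfirmed. If f is large or unequal, or the comparisons differ, present both instead of one patient profile.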